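Adult flies stuck in their food can turn up after both RNA interference and somatic CRISPR, my reading says, although flies inheriting no working copy of the gene are fine. Possibly two separate artifacts converge on one crude readout, sickness.

Yeast beside a toxin producer can elongate without dying. Clearing, death staining and colony counts then all say "no response", since each measures only harm. In both cases, the tests have a weakness in common.

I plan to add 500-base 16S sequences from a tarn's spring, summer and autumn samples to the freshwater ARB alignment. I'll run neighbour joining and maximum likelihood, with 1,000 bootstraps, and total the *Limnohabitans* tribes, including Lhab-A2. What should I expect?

My methods also share a dependency, so one fault could sway them all. The algorithms match the paired fly tests or the three yeast scores, though my weak point is the input rather than the readout. Bootstraps merely resample it. They may well agree, yet overcount *Limnohabitans* by an amount I can't predict.

The curated alignment and its labels can themselves be wrong at this scale, and Lhab-A2 seems to hold *Polaromonas* relatives too. So I must rebuild the input. I'll include near-full-length cultured sequences from every neighbouring genus, ungap everything, and align references and queries together in MAFFT. I expect the Lhab-A2 references to divide. Only sequences that stay with *Limnohabitans*, both with long references and with everything cut to my region, will enter the total.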